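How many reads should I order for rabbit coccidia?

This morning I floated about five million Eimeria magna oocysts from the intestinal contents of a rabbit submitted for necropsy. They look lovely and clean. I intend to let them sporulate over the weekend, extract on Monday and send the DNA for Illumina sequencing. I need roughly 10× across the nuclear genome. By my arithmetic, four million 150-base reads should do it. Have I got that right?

Your arithmetic assumes that every read comes from the parasite, and on Monday hardly any might. The most useful change is to postpone extraction by about five weeks.

Host and bacterial DNA probably survives cleaning and then decays slowly in storage. Aged oocysts can give tens of times the nuclear depth of fresh ones, with most of the improvement arriving long after sporulation. Organelles won't take over meanwhile, as they make up only around a twentieth of parasite DNA.

1. Put the oocysts into 2% potassium dichromate today, at about 21°C with agitation.
2. Check sporulation on day three. About 90% is the expectation for E. tenella, though your species may differ.
3. Leave them incubating until week five. If you are pressed, a little over two weeks may give around two-thirds of the depth. Don't freeze them, since that should stop the decay.
4. Extract a small aliquot weekly and measure parasite nuclear copies per nanogram by qPCR. Go ahead once it flattens.
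5. Wash out the dichromate. Bleaching now is sensible, but don't count on it to replace the wait.
6. Beat with 0.5 mm glass beads, initially for three 30-second bursts, and extract.
7. Compare the yield with your count. Five million sporulated oocysts hold roughly 2.5 µg, so much more suggests foreign DNA, whatever the absorbance ratios say.
8. Run a shallow pilot and calculate depth as reads × trimmed length × nuclear mapping fraction ÷ genome size, using 53 Mb as a stand-in. Without a pilot, allow 15 million reads for roughly 9×.
9. After sequencing, check the mapped fraction and classify what didn't map.

The timing rests on narrow E. tenella evidence, so do include the qPCR. The mechanism is unconfirmed, and it is unclear how longer storage, refrigeration or rigorous bleaching would compare.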